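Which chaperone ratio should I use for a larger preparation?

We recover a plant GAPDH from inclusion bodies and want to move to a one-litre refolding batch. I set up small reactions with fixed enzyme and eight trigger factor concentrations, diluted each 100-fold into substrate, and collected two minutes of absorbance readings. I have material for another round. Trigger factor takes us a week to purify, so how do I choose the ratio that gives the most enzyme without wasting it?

Early readings in these assays count mainly enzyme that has already assembled, while nearly folded subunits can still be sitting on the chaperone. After dilution, those subunits are released and recaptured, which postpones tetramer formation. More trigger factor means a longer delay, so two-minute slopes penalize your higher ratios and could lead you to use too little. Spend your remaining material on longer recordings.

1. Run the highest ratio first, reading every 10–15 seconds until the rate stops climbing. Budget 30–60 minutes as a first guess, since the lag alone can exceed ten.
2. Assay the series with identical enzyme concentration and dilution, enough substrate to outlast the lag, and no pause before reading. Include a blank and an equal amount of native GAPDH.
3. Move a regression window along each curve, making it wide enough to smooth noise, and fit that curve's steepest sustained linear region.
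4. Use those slopes to calculate yield (%) = 100 × (sample − blank)/(native − blank).
5. Note the lag separately, as the time where the fitted line meets the starting absorbance.
6. Extend any run that is still speeding up. If substrate loss or product buildup intervenes, treat its yield as a minimum.

Choose the lowest ratio whose yield matches the best within replicate scatter. That yield includes subunits that have yet to assemble, so confirm on a small batch that you recover the activity after removing the chaperone.

Before committing, check that the lag grows with chaperone and shrinks with more enzyme at a fixed ratio. Activation should also be much quicker than refolding from denaturant, or you may be counting new folding in the cuvette. The evidence for this behaviour comes mostly from GAPDH refolded with trigger factor on ice, and delayed assembly may not explain every decline at large excess.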